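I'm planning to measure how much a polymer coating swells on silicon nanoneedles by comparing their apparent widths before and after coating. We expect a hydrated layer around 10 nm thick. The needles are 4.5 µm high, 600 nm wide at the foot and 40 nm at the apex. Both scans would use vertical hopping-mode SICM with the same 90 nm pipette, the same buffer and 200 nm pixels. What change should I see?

People will warn you that the pipette inflates widths, but using the same one twice should largely cancel that contribution.

Subtraction, however, assumes that the object appears in both images, and yours is nearly edge-on to the probe. A sensor that must pass a threshold before it records anything doesn't necessarily blur such an object. It may omit it.

Your walls are inclined less than 4° from vertical. Even coated, the apex would be only about 60 nm wide, still below the aperture and the pixel spacing. The needle probably won't reduce the current to the setpoint before the floor does, so expect a nearly flat bare scan, and quite possibly a flat coated one. You might read no difference as no swelling. If the coating did make some needles detectable, their sudden appearance could be mistaken for enormous growth.

Establish detection before interpreting any width, because a vertical approach can lose sharp, steep needles entirely. Angle the pipette and its hopping direction to roughly 33° above the substrate for both scans. Use hops greater than 8.3 µm, allow for shadows about 7 µm long, and transform the slope-corrected data into substrate coordinates. This remedy is not widely tested, so compare a bare array with its electron micrographs and look for damage after scanning. Finally, measure noise on a calibration grid at that angle. Tilting can raise it to around 20 nm, so you may reveal the needles and still be unable to resolve a layer this thin.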